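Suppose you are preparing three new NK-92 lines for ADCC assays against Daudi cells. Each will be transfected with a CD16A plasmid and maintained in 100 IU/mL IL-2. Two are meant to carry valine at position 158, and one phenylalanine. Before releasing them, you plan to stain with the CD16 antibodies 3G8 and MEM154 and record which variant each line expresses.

**1. If a line is clearly 3G8-positive but barely stains with the V-specific MEM154, is it 158F?**

You cannot tell. On these transfectants, even 158V gives a weak MEM154 signal, at most about five or six times the isotype control, and V separates poorly from F. A correct V line could easily be mislabeled.

**2. Would correctly typing blood donors with the same vial validate the stain?**

It would not. MEM154 can clearly distinguish genotypes on fresh primary NK cells, but that success does not carry over to NK-92 transfectants. The probable explanation is that they have too little receptor, since primary cells can stain roughly ten to a hundred times more brightly for CD16.

**3. What should you do before releasing the lines?**

Sequence each construct or each line's cDNA across codon 158, which is 176 counting the leader peptide. Check that known genotypes give the expected bases and that no-template and no-reverse-transcriptase controls are clean. Then confirm surface protein with 3G8, which detects both variants. Release each 3G8-positive line under the variant its sequence shows.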